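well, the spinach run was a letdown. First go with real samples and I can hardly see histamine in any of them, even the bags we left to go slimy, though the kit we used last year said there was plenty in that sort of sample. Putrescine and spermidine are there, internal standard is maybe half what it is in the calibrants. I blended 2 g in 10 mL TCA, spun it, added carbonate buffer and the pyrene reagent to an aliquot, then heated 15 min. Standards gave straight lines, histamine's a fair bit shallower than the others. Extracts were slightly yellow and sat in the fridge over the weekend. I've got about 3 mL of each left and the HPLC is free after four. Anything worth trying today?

Yes, try relabelling after neutralising the extracts. My best bet is that the TCA overwhelmed your carbonate, leaving the pH too low for labelling. That fits the halved internal standard, and histamine could suffer most because its excimer signal needs a second label on the less reactive ring. Its shallow calibration leaves little signal to spare.

Before four, mix extract and buffer in your usual proportions and compare the pH with a calibrant mixture, using paper before adding organic solvent. Then take 0.5 mL of one slimy-bag extract, bring it to roughly neutral with 1 M NaOH, noting the volume, and buffer it to the calibrants' pH. Prepare four reactions: untreated extract, neutralised extract, neutralised extract with a mid-to-high histamine spike, and a fivefold dilution with the same final spike. Run a matching standard alongside.

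If neutralising restores the internal standard and histamine, treat the rest that way and make future calibrants in TCA, neutralised identically. If the spike recovers only after dilution, the matrix is probably consuming reagent or suppressing the signal, so dilute and try two to three times the reagent. Use standard addition if losses persist, as the internal standard may not correct them. If the spike recovers well but the unspiked sample stays empty, histamine is below your detection limit. Your extraction already dilutes it about sixfold, and these bags may simply contain less than last year's, or the kit may have over-read.

Include a histamine-only standard and a reagent blank, and look at the whole trace. If your reagent is pyrenesulfonyl chloride, histamine can give three widely separated peaks, so you may be integrating only part of the signal. Sum them in both standards and samples, checking that the last is resolved from any cadaverine just before it. Even summed, a shallower line than putrescine's is normal. Keep the delay before injection consistent.

The yellow colour and a weekend cold in acid are unlikely to matter. Freeze what remains in small portions, and if spikes still recover poorly, use those for OPA labelling or the kit, after checking its tolerance for neutralised TCA.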